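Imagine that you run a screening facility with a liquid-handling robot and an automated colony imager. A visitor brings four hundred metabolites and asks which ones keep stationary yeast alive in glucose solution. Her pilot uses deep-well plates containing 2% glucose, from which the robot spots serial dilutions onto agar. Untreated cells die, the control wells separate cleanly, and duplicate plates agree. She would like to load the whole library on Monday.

Before you let her, ask how much sugar it takes to kill those cells. About 10 millimolar usually does the whole job, and she is using 110. The untreated wells look alike at either dose, yet a metabolite can improve survival a thousandfold at the first and do nothing detectable at the second. Perhaps excess sugar bypasses individual death pathways, but that is unproven. Her clean controls cannot expose the problem, and we don't know that a shorter incubation would cure it.

So first, have the robot dispense 0, 2, 4, 6, 8, 10, 20 and 110 millimolar glucose. Add washed, 48-hour wild type to an OD600 of 1.3, keep 2% sorbitol in every well, and incubate for 72 hours at 37 degrees.

Second, find where the survival curve goes flat and take the lowest dose there. Plate a larger volume if the spots are empty, because running out of colonies also flattens a curve.

Third, screen at that dose, with sister plates at 110 as the tougher challenge.

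Fourth, offer each metabolite at about 1, 10 and 110 millimolar, since poor nitrogen sources may need the top level. Hold arginine to between 1 and 10, as it inhibits growth. Include sugar-free wells, but keep compounds that are toxic in them. They may still rescue.

Fifth, divide final viable counts by starting counts to get survival. Protection is the base-ten logarithm of treated over untreated survival. Put a confidence interval on the difference in protection between doses.

Sixth, make sure the low-dose wells still contain glucose, and check hits at one hour with a reactive oxygen stain and propidium iodide.

Anything that works only in low sugar is a dose-dependent hit. And remember that my numbers rest on one auxotrophic background. Repeat the titration when strain or density changes, and don't assume they apply to growing cells.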